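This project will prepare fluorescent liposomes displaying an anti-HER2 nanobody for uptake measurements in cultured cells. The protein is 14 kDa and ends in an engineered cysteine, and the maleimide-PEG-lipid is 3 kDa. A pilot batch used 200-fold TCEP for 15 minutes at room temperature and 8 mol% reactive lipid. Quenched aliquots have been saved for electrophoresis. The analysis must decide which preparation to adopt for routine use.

**Rationale.** Conversion alone will not determine the choice. The pilot reduction may open the buried disulfide as well as freeing the terminal cysteine. A maleimide-rich membrane can then bind all three thiols, so an apparently complete reaction may yield the wrong product.

**Conditions.** The leading candidates will use 200-fold TCEP for either 5 minutes at room temperature or 15 minutes on ice, with 4 mol% maleimide-lipid. The pilot reduction will be the harsh reference. Each reduction will end with immediate spin desalting and be tested with 2, 4 and 8 mol% maleimide, using methoxy-PEG-lipid to hold total PEG at 8 mol%.

**Reaction.** All samples will use our intended loading of 100 maleimides per nanobody at pH 7.4. After 2 hours at room temperature and a night at 4 °C, they will receive a 100-fold excess of cysteine over maleimide. SDS-PAGE will include a free nanobody lane and precede dialysis, which would remove uncoupled protein and inflate the apparent yield.

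**Band assignment.** Attachment number will be calculated as (band mass − 14) / 3, with masses in kDa. Bands near 17, 20 and 23 kDa will be assigned one, two and three lipids. A 23 kDa band will not be excused as a PEG mobility effect. Material near 28 kDa will be recorded as probable dimer.

**Decision.** Densitometry will give efficiency, conjugated / (conjugated + free), and the single-attachment share, 17 kDa band / all conjugate bands. Both must be high. A heavy band that yields to a lighter conjugate under gentler reduction will indicate over-reduction. Increased free protein will suggest too little reduction or maleimide.

**Verification.** Binding will be tested on HER2-positive and HER2-negative cells, with and without competing free nanobody. The starting settings derive from a single nanobody, and harm to binding from extra anchors is unproven. Attachment counts will be reported as inferred unless confirmed by mass spectrometry.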